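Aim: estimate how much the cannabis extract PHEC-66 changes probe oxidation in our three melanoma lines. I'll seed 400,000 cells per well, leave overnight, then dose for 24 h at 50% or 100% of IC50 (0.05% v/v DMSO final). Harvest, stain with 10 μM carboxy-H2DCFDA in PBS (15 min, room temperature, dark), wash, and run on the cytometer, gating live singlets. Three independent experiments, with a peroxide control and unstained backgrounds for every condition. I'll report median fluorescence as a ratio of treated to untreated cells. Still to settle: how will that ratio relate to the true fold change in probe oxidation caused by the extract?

Each cell's fluorescence is the sum of its autofluorescence and the oxidised probe it retains. The ratio tracks probe oxidation if the first term is removed and dye handling is similar between conditions.

DMSO could stress the cells and add a signal that is then credited to the extract. However, 0.05% is about 7 mM, well below the levels that usually disturb cultured lines, and it is removed before staining. Any effect should be far too small to explain a 1.5- or twofold change. Giving the untreated wells the same DMSO removes even that contribution.

Background matters arithmetically. With an illustrative autofluorescence of 10 units, a probe signal rising from 100 to 200 gives a raw ratio of 1.91 instead of 2. The matched unstained samples correct this, along with any fluorescence from the extract.

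Treatment could also alter dye retention through leakage or efflux. Live gating excludes leaky cells, the carboxylated dye is comparatively well retained, and brief staining at room temperature leaves limited opportunity for export. Differences large enough to dominate are unlikely if samples are run promptly.

The ratio should therefore approximate the true fold change in probe oxidation, with no large systematic bias. It is best calculated within each line and experiment as treated stained minus treated unstained, divided by control stained minus control unstained. The result describes the typical surviving cell after 24 hours of exposure.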